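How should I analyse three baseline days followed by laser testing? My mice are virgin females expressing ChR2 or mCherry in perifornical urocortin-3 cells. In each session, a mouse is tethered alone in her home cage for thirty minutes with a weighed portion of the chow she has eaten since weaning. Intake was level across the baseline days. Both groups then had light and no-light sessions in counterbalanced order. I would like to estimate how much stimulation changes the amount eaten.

Data like these come from repeatedly sampling a well-practised behaviour, so each weighing reflects the mouse's usual appetite, daily variation and any effect of treatment. Your baselines are a fair reference, and the ordinary within-animal comparison is right.

Order needs special care when these neurons are tested against parenting in pup-naive females. There, a first meeting with pups without stimulation can establish care that later resists the laser, so stimulation has to come first. Your sessions involve only familiar chow. The mice have been eating it for most of their lives, and the baseline days gave them no comparable first lesson.

For each mouse, subtract no-light intake from light intake. Your estimate is the mean difference in the ChR2 group minus the mean difference in the mCherry group, reported with a confidence interval. You can also fit a mixed model with group, light, their interaction and session order, using mouse as a random effect. Account for spilled food, look for carryover after light days, and verify expression and fibre placement.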